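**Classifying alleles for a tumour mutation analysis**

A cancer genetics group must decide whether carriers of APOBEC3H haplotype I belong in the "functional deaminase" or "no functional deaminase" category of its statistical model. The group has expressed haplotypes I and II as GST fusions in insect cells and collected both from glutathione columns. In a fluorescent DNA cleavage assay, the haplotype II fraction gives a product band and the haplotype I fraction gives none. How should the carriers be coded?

These fractions cannot justify coding haplotype I as a null allele. Its GST fusion from insect cells can be active on glutathione resin yet show nothing once eluted. A working haplotype II sample validates the reagents, but does not show that haplotype I survived purification. Accepting the blank lane could put carriers of a functional enzyme into the reference group and obscure a real association.

The measurement must first be repeated without elution. Capture both haplotypes and an E56A catalytic mutant afresh, and assay at once, because even bound enzyme declines at 4°C. Wash the resins in cold PBS with 250 mM NaCl, first including 1% Triton X-100 and then omitting it. Prepare 50% slurries in 100 mM Tris pH 7.5, 100 mM NaCl, 10% glycerol, 1 µM ZnCl₂ and 5 mM DTT.

As a starting condition, transfer 18 µL of freshly mixed slurry through a wide-bore tip and add 2 µL of 1 µM fluorescent oligonucleotide bearing a single cytosine preceded by thymine. Keep the resin suspended for two hours at 37°C, then pellet it. Expose the supernatant to uracil DNA glycosylase followed by alkali, and separate the DNA on a denaturing gel. With background removed:

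Fraction deaminated = product/(product + remaining substrate).

Mutant beads and reactions lacking glycosylase should be blank, while a uracil-containing oligonucleotide incubated with beads should be recovered and cleaved.

Match the haplotypes by stained gel. In human cells haplotype I accumulates to roughly a tenth of the level of haplotype II, although their activities are similar at equal enzyme amounts.

If the beads are active, code haplotype I as functional and treat its lower abundance separately. Do not derive kinetic constants for the model from bead reactions. Evidence for the elution loss is qualitative and confined to this construct, so confirm that explanation with matched amounts of bound and eluted protein from one batch.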